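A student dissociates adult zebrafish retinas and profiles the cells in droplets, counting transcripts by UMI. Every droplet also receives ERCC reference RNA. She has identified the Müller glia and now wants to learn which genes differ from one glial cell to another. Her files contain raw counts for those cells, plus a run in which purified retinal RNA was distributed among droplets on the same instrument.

Exclude the ERCC counts and calculate the noise expected from Poisson sampling of the fish genes, without fitting a dispersion.

**Question 1. Why should she pass over a curve fitted to the reference RNA?**

When droplets receive identical RNA, endogenous genes are close to Poisson once droplet totals are considered, yet ERCCs can vary much more. Their curve could therefore conceal real glial differences, especially in highly expressed genes. A curve through the glia's own raw counts also sits too high, because it includes both depth differences and the biology she is seeking.

**Question 2. How does she get from counts to a gene list?**

She adds up the fish UMIs in each of her n cells, calling the totals N_i. She divides each gene's counts k_i by these totals to get X_i, taking no logarithms. Its pooled mean is M = Σk_i/ΣN_i, and its weighted variance is V = ΣN_i(X_i − M)²/(n − 1). Sampling predicts V = M, so her score is V/M.

Next she draws many artificial datasets from Poisson(N_i × M) and scores them identically. At any cutoff, the average number of simulated genes passing, divided by the observed number passing, estimates the false discovery rate. She chooses an acceptable rate and prioritises large effects. For abundant genes, she also checks that V/M exceeds about 1 + 0.01μ, with μ the mean UMI count.

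**Question 3. How can she tell whether the baseline suits her data?**

She should plot V against M on logarithmic axes for both runs, since the evidence is limited and not all laboratories agree. Purified RNA should track the identity line almost throughout, even if ERCCs lie above it. In glia, scarce transcripts should lie near the line and abundant ones should rise away, which is no reason to refit. Some of that rise could reflect variable lysis, which purified RNA cannot test.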